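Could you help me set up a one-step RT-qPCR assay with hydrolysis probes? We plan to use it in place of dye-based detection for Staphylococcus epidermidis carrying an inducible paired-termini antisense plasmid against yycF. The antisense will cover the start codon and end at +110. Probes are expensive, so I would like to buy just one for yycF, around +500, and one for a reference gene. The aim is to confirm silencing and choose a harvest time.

Budget for two yycF assays. This kind of antisense can reduce signal at its binding site by about two orders of magnitude with little change downstream. A probe still reports only its own amplicon, so +500 alone could make successful silencing look like failure.

1. Design the main assay across +110. Try primers near +40 to +60 and +165 to +185, with the probe between +110 and the outer primer. The plasmid and antisense lack that primer's site and cannot amplify exponentially.

2. Keep the +500 assay and add one within each later gene of the operon. Report them individually.

3. Verify that purified plasmid yields no product and that inducer does not shift the signal in an empty-vector strain.

4. Collect induced and uninduced cultures early and late, say at 6 and 12 hours. The apparent effect can shrink over a few hours.

5. For each assay, calculate ΔCt as target minus reference, and ΔΔCt as induced ΔCt minus uninduced ΔCt. The fraction of signal left is 2^(−ΔΔCt).

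6. Establish the pattern in your own hands, as it is not consistent across labs. Run both yycF assays on each RNA and on a 1:1 mixture, combined before it enters the one-step reaction. Compare linear quantities. A mixture substantially below the average of the two indicates interference that can inflate knockdown.

Two explanations could account for a local drop, with neither clearly ahead. The message may be cut where it pairs, leaving a surviving downstream piece, or it may remain whole while antisense blocks translation in the cell and hampers your reaction in the well. Describe the result as signal lost, since it does not fix the amount of RNA or protein lost.

If the mixture shows interference, or both assays stay flat, choose your harvest by protein or activity. Otherwise, choose it from the assay crossing +110, with +500 reported alongside.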